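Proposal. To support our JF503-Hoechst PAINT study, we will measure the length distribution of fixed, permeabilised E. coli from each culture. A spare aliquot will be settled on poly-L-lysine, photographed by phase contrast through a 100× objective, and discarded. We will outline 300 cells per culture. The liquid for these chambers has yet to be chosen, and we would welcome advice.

Review. An unspecified medium usually ends up as whatever is on the shelf, which can cost signal when the measurement depends on a dye's emission. In your PAINT work, for instance, Tris with cysteamine brightens the probe relative to PBS, taking precision from about 18 to 12 nm with little change in binding times.

That benefit requires fluorescence to be the signal. These outlines come from phase shifts in transmitted light, and the aliquot never goes on to PAINT, so there is no emission to improve. Fill the chambers with ordinary PBS, use it for every culture, and measure the lengths as proposed.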